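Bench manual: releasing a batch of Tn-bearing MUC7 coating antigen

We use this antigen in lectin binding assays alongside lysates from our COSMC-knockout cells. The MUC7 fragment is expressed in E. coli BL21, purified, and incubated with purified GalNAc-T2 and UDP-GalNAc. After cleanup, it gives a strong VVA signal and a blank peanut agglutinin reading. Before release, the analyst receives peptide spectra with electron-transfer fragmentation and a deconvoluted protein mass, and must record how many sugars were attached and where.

1. Read the batch sheet for the source of the sugars, because that determines the search. Protein glycosylated inside COSMC-knockout cells may carry traces of core 1 despite a blank lectin reading, as the synthase gene survives. That finding varies among laboratories, so check cell-made material by including Hex1HexNAc1 (+365.1322 Da). This antigen acquired its sugars in a tube containing neither core 1 synthase nor UDP-galactose, so the concern does not apply.

2. Select a single variable glycan, HexNAc (+203.0794 Da), on serine and threonine. The reaction attaches only single GalNAc residues, and extra compositions would just invite false matches.

3. Set the modification limit high enough to cover every acceptor residue, and keep unmodified peptides in the results. GalNAc-T2 fills some positions much more readily than others.

4. Place each sugar using c and z ions, which retain the glycan. Where these leave two positions possible, record both as unresolved.

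5. Divide each protein peak's mass gain by 203.2, the average residue mass, to count its sugars. Enter that range on the release form.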